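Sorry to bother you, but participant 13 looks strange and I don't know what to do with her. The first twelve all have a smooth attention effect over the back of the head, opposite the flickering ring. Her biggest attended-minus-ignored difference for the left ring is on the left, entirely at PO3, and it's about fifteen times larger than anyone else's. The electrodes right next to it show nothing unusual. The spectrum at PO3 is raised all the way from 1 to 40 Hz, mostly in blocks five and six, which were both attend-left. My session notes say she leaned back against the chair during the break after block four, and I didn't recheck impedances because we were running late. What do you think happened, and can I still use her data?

PO3 almost certainly lost good contact when she leaned back, and yes, you can very likely keep her. Brain activity spreads to neighbouring electrodes, and a flicker response makes narrow spectral peaks, whereas a poor contact gives broadband noise on one channel. Because the noisy blocks were both attend-left, that noise went into the attended average for the left ring and looked like a huge attention effect.

To confirm it, scroll through the raw PO3 trace from block four onwards, looking for pops, drift or extra mains noise beginning after the break. Check the other posterior channels and any later blocks too. The attended-minus-ignored difference should also appear at frequencies either side of the tag, where nothing was flickering.

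Then go back to the raw data and mark PO3 as bad before average referencing or ICA, so that its noise doesn't spread. Interpolate it with spherical splines for the whole session, which treats both conditions alike, and rerun the analysis. The spike should disappear. Keep her if the data are then clean, whether or not she shows the expected effect. If PO3 is in your analysis cluster, check that simply averaging the remaining electrodes gives a similar answer. I'd drop blocks five and six only if several channels turn out to be affected, and exclude her only if that leaves too few attend-left trials under your usual criteria.

Write down what you did, noting it as a deviation if your preregistration doesn't cover it, and apply the same bad-channel rule to everyone. Screening block by block helps, because a whole-session average can hide a temporary fault. In future sessions, glance at the live traces after every break, even when there's no time for impedances, and put a rolled towel behind the neck or shoulders to keep the cap off the chair. Alternating attend-left and attend-right blocks also stops one fault landing in a single condition. This is a routine mishap, and your session notes made it easy to trace.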